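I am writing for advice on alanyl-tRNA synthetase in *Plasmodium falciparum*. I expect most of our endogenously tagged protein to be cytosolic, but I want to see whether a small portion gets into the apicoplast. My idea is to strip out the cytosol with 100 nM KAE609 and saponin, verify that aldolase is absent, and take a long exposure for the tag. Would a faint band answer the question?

It would not at that concentration, because a little unreleased cytosolic synthetase would look just like your minor pool. Cytosolic protein can persist at 100 nM after aldolase becomes undetectable. For an enzyme known to do this, release is complete at 1 µM, while its leader-bearing isoform mostly stays behind.

Synchronize the line and grow it to about 30–34 h in normal-sodium medium. Incubate portions of 1 × 10^7 infected cells for 2 h with no drug, 100 nM or 1 µM. Extract with 0.05% saponin that you have verified in this assay, wash twice in PBS, and detect the tag, aldolase and EXP2. EXP2 should hold steady. If drug fails to clear aldolase, troubleshoot parasite age and saponin before touching the dose.

Your long exposure makes sensitivity especially important. Dilute the untreated pellet serially, and improve aldolase detection if it drops out sooner than the tag.

Pursue the apicoplast hypothesis if the band survives 1 µM with aldolase gone, and make colocalization with an apicoplast marker your next experiment.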